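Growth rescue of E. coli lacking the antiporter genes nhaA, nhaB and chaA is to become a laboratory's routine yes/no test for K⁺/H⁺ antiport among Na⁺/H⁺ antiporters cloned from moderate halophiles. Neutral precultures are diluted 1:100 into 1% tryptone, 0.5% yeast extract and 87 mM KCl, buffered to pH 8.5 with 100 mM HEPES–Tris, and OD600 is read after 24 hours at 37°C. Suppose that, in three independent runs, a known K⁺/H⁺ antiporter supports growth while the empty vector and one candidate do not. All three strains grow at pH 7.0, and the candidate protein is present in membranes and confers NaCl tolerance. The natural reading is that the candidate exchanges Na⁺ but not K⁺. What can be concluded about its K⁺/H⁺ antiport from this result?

Your controls dispose of several simple explanations. Growth at pH 7.0 argues against general toxicity, membrane localization and NaCl tolerance indicate a functional protein, and the positive control shows that rescue is reproducibly possible.

What does rescue require, though? At pH 8.5, cells must import protons to keep their cytoplasm more acidic than the medium. Since 87 mM KCl is tolerated at neutral pH, you are chiefly selecting for alkaline pH homeostasis. An antiporter must be active at that pH and move protons inward fast enough against their concentration gradient, generally by using the membrane potential. A genuine K⁺/H⁺ antiporter could fail because it has a lower pH optimum, insufficient capacity or unsuitable stoichiometry. Your positive control shows only that one protein meets these demands, and NaCl tolerance does not show that the candidate does.

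Nor is potassium the only available substrate. Tryptone and yeast extract contribute sodium, typically at millimolar levels, so an alkaline-active Na⁺/H⁺ antiporter might rescue growth without transporting K⁺ at all. Your candidate's failure despite its apparent sodium activity is thus also compatible with poor function at pH 8.5, whichever ions it carries.

You can conclude that the candidate probably exports Na⁺ and does not support alkaline growth in this medium, but its K⁺/H⁺ antiport remains undetermined. Make the yes/no assignment by measuring K⁺-induced dissipation of a pH gradient in everted membrane vesicles, using sodium-free buffers across roughly pH 7 to 9 and your existing empty-vector and positive controls.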